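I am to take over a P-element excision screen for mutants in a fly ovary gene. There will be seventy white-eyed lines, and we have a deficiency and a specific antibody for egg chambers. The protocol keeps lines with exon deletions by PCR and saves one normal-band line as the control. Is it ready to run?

Everything hangs on positives having an expected size, and that loses any which don't. I remember that claudin-23 can run unexpectedly high on blots, probably as an assembly, and be scored absent. Here a subtle or distant lesion could be discarded, or even become my control and mask the phenotype.

With Minos, protein can be undetectable despite complete excision and intact exons. That is one allele of unproven cause, so for P elements I can only suspect it. To check, I'll stain all seventy lines beside positive and null controls before dropping any, and require normal protein and phenotype of my control. Weak stainers get a complementation test over the deficiency, and those that fail get the whole locus sequenced, including introns.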